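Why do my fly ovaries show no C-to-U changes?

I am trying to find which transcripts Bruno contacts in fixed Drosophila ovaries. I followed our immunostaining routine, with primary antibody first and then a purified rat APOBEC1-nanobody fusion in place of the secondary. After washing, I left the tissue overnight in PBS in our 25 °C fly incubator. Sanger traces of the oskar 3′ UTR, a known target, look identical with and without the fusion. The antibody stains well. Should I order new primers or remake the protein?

Those changes appear only when the tethered enzyme deaminates enough nearby cytosines for a T peak to rise above noise, at roughly 5–10%. Purified rat APOBEC1 fusions do this slowly, reaching about 25% overnight on free RNA in warm, low-salt buffer. Either 75 mM NaCl or a temperature of 25 °C can flatten that signal. You had about twice that salt as well as the cool incubator, so change both before replacing anything. Activity in living cells is no guarantee that the purified protein tolerates saline.

First, test the protein in a tube.

1. Prepare 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, aiming for about 20 mM final NaCl.
2. Add up the salt from every component as stock concentration × added volume / reaction volume. A 300 mM protein stock filling a quarter of the tube already supplies 75 mM, so use concentrated protein.
3. Incubate 1.2 µM fusion with 0.1 µM of a roughly 300-nucleotide RNA for 16 hours at 37 °C.
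4. Include a no-enzyme tube and reactions at 50, 75 and 150 mM. Experience differs between labs and the exact cutoff is unknown, so this check matters.
5. Score T/(C+T) on the sense strand, especially at unpaired cytosines after A or U.

Then return to the ovaries, where the inhibition becomes a useful off switch.

6. Bind the fusion and wash in PBS on ice to prevent premature editing. Try doses around 1 µg/mL, since specificity suffers on either side of the optimum.
7. Rinse twice with cold low-salt buffer, and switch editing on by incubating in it overnight at 37 °C.
8. Sequence three replicates. Background will be substantial, so retain shared edit clusters and remove those in buffer-only controls.
9. Verify that known Bruno sites are enriched over a sample lacking primary antibody.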